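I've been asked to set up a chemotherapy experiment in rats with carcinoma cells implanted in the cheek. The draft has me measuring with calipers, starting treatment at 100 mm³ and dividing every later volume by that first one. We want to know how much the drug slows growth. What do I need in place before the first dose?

I need to know that my starting number means tumor. In irradiated P029 mouse cheeks, read by one person aware of prior values, 100 mm³ is often nearly nothing on CT. Rats may or may not behave alike. I'll shuffle vehicle-injected rats among entry-stage ones and have a colleague, blind to status and history, measure each cheek twice, reshuffling between rounds and scoring nonpalpable tumors as zero. I'll enroll by caliper only if the groups separate reproducibly, and either way I'll image baselines before dividing by them.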